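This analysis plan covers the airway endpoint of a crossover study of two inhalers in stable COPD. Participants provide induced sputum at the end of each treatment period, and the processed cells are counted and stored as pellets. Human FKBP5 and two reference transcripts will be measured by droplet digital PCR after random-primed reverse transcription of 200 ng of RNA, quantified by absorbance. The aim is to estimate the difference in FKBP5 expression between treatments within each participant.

Droplet counts arise from whatever human RNA actually enters reverse transcription. Sputum extracts can also carry bacterial DNA, probably because bacteria survive the lysis buffer and escape DNA removal. Absorbance counts this DNA as RNA, so reactions receive less RNA than intended. Digital counting cannot restore that input, and repeated DNase digestion degrades transcripts.

Aliquots of about one million cells will therefore be vortexed for 5 minutes in 350–600 µL of Buffer RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. After centrifugation at 12,000 × g for 1 minute, the supernatant will pass through the RNeasy Plus gDNA eliminator column. RNA will be purified from the flow-through without DNase.

Because supporting evidence is limited, spare samples will first be split and extracted with and without beads. Clearance will mean no band after universal bacterial PCR on RNA that has not been reverse transcribed, with a clean no-template control.

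We will then normalise FKBP5 to the references and compare log ratios within participants, adjusting for treatment period.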